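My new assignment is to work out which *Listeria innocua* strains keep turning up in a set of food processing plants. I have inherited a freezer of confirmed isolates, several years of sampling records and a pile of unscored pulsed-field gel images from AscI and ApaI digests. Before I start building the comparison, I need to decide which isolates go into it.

My instinct is to insist on two good profiles, but ApaI can fail across an entire *L. innocua* clone. I could throw away precisely the long-term resident I am looking for. So a readable AscI pattern earns inclusion, and I will group on that first. Each ApaI failure gets one more attempt, using a new plug and a control that ApaI cuts. If it fails again while the control and that plug's AscI digest succeed, the isolate stays, with "ApaI non-typeable" written into its pulsotype. Those groups rest on one enzyme, so I will sequence representatives.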